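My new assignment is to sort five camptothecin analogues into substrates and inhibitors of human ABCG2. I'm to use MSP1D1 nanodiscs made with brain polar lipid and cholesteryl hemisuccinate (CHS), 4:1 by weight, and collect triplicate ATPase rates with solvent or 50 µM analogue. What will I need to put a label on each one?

My instinct is to write "inhibitor" beside anything that lowers the rate, but that would mislabel topotecan. It's transported, and at 50 µM it lowers hydrolysis in exactly these discs while stimulating it in liposomes. Perhaps it slows the transporter's closure, or perhaps it displaces CHS that was stimulating more strongly. Neither explanation is established, and my next steps are the same under both.

My analogues might behave similarly, so I'll reserve protein for liposomes: 4:1 brain polar lipid to cholesterol and 100:1 lipid to protein, by weight. Anything that lowers the disc rate gets rerun there at 50 µM and 37 °C, with 2 mM ATP and 10 mM MgCl₂. I must compare against drug-free liposomes, because even stimulated liposomes can be slower than suppressed discs.

I also need each analogue's own uptake, with and without ATP. Competition wouldn't prove it moves. My positive control will be 50 µM estrone-3-sulfate with tritiated tracer, at 30 °C with 2 mM ATP and 5 mM MgCl₂. A blank result means little until I've validated the assay for that analogue. I'll order the cholesterol today and hold the labels until both tests are done.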